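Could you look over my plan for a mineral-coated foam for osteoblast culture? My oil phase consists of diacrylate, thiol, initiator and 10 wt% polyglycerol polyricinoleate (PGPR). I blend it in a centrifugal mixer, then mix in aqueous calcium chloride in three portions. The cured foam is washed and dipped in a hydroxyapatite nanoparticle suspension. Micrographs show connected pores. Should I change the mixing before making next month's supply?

Keep your procedure. Order matters when particles and a little surfactant stabilize an emulsion together: early surfactant can destabilize it, while surfactant added last can leave pores closed. There, you would shake the emulsion and add monomer-diluted surfactant just before the last water portion, checking the outcome because results vary among labs.

Your hydroxyapatite arrives after curing, so the droplets have no particle shells. Premix the PGPR, incorporate the water in your centrifugal mixer, cure, wash and coat. Confirm the connected pores on a fractured sample as usual.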